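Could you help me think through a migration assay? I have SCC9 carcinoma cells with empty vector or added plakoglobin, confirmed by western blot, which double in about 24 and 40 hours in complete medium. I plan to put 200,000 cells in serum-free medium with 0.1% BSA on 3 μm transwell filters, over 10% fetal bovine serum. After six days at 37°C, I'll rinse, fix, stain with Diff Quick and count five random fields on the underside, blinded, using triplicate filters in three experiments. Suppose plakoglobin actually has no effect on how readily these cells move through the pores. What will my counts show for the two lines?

A transwell count records every cell on the underside when you fix it, including both those that crossed and their descendants. It measures migration only when there has been little time for division. Serum-free medium on top won't prevent growth here, because cells that cross sit in 10% serum, and serum also diffuses into the upper chamber within hours to a day or so.

Six days is 144 hours, which allows six doublings for the vector line and 3.6 for the plakoglobin line. That is about 64-fold versus 12-fold expansion, or roughly a fivefold difference for cells growing throughout. Cells that cross on day three would still produce a difference of a little over twofold. Crowding and late passage through the narrow pores will reduce the gap, so the exact ratio is uncertain.

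You should therefore expect fewer plakoglobin cells on the underside, plausibly by roughly two- to fivefold, even with identical motility. It would look as though plakoglobin suppresses migration, and blinding and replication would simply reproduce that bias.

Shorten the assay to about 12–24 hours, using 8 μm pores if too few cells cross, and swab the upper surface before counting. Even 24 hours allows up to about a 1.3-fold growth difference, so also block division with a mitomycin C pretreatment, checking in parallel wells that both lines stay viable and constant in number. Under those conditions, equally motile lines should give similar counts.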